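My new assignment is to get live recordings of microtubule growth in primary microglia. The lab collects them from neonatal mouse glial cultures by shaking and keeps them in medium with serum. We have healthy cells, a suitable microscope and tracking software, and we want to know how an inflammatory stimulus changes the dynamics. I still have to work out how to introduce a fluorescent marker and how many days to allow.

My instinct was mRNA, or an evolved capsid and five to seven days. That applies microglia's general reputation too broadly. Standard AAV-DJ expresses in these particular cultures within two days, even single-stranded, so waiting a week would roughly triple the delay.

I'll order it with CBh driving an eGFP-tagged plus-tip-binding peptide. I'll seed onto collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1, and finish within four days. The virus volume is cell count times 5 × 10^4 divided by titer, so 100,000 cells take 5 µL at 10^12 genomes/mL. I'll film two days after dosing. A low, homogeneous signal is what I want for comets.

This rests on one group's experience, and others report mixed outcomes. I'll therefore bracket each lot threefold, count green cells and keep the smallest dose trackable over five minutes. Virus alone shouldn't raise Nos2, Ptgs2 or Il1b, which I'll check against untreated and LPS-treated wells, remembering that interferon effects could escape notice. I'll also confirm that transduced cells still react to LPS.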